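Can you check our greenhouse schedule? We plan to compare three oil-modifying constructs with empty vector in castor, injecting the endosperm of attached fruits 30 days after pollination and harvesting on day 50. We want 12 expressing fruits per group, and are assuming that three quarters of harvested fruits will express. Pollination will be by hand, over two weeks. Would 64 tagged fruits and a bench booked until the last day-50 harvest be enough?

Your arithmetic treats every treated specimen as a harvested one. When a developing organ is injured weeks before collection, survival has to enter the calculation, and it can depend steeply on age, possibly because dividing cells cope badly with the injury. At your chosen age, the missing factor is close to zero. Tagging more flowers wouldn't fix that, and you would finish the booking with almost nothing in any group.

Castor seeds injected at 20–30 days nearly all abort in the following 20 days. Move injection to about day 40, when oil synthesis is fastest, and extend the bench booking by ten days for a day-60 harvest. Waiting until day 50 to inject improves survival but leaves little synthesis to influence.

Even with a suspension at an optical density of 0.2 and a second hole to relieve pressure, allow for losing 50–60% of fruits. Taking 40% survival, 12 divided by the product of 0.4 and 0.75 gives 40 fruits per group. Tag enough flowers to inject at least 160, with spares to dissect beforehand to confirm the stage.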